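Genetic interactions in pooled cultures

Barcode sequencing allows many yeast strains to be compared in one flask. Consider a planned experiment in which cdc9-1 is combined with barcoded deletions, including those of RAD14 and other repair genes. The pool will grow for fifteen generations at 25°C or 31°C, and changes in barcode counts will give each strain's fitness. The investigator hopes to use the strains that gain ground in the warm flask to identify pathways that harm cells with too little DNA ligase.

The usual first move is to rebuild each enriched strain and confirm that it grows well alone. This tests the fitness score but leaves its meaning open. The cdc9-1 rad14Δ double mutant retains ligase at the restrictive temperature, and newly built strains can do so again. A barcode count cannot distinguish a cell that tolerates ligase loss from one that still has the enzyme. Retention is known for this combination, and for other enriched deletions it is a possibility to check.

Begin with fresh tetrads for each hit. Incubate them for three to five days at 25°C or 30°C, then score growth at 31°C to weed out mistaken calls.

The decisive addition is to measure protein in those same isolates. Grow them, the wild type and cdc9-1 to mid-log phase at 25°C. Move separate samples to 35°C and 31°C for three hours, and immunoblot for ligase alongside a loading control. Use individual cultures, because an extract of the pool would average over all its strains. A double mutant with more ligase than cdc9-1 cannot support the pathway claim. One that is equally depleted still needs genetic tests, since blots do not detect bypass suppressors.

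Now examine a second gene dedicated to the same pathway. For nucleotide excision repair, choose RAD2, as RAD1 and RAD10 have additional roles in recombination. Removing RAD2 fails to rescue cdc9-1, which is evidence against that pathway being the source of harm.

Finally, restore the deleted gene, backcross and sequence the ligase allele. These are reasonable first tests of whether the rescue comes from the deletion or from a separate suppressor, a question that remains open for rad14Δ.

Assign a pathway role to a hit only when ligase stays depleted, a second deletion in the pathway rescues and add-back reverses the rescue. List any hit that retains ligase as a rescue associated with restored protein.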